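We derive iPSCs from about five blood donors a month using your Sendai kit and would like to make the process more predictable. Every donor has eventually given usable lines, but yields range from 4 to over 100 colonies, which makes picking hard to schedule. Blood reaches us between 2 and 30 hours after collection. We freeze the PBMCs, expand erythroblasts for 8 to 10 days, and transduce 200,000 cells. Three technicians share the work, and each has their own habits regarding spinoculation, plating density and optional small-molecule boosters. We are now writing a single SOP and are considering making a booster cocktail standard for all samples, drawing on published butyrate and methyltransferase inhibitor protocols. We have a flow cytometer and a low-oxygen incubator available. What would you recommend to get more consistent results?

I would standardise the starting cells and handling, and leave boosters out of the default SOP. Every donor already succeeds, and methyltransferase inhibitors add toxicity. The G9a/DNMT1 inhibitor CM272 can even abolish Sendai colony formation, probably by inducing antiviral genes that stop the vector replicating. Related drugs and blood cells may behave differently, so pilot any such booster beside untreated wells. Blood age and erythroblast quality are your likeliest variables, which you can check by plotting past yields against delay, technician and booster use.

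1. Isolate and freeze PBMCs within 8 hours where possible, otherwise within 24, keeping blood at room temperature. Flag later samples.
2. Transduce on a fixed day, such as day 9, provided cells are growing, over 85% viable and mostly CD71 and CD36 positive. Give lagging cultures two more days.
3. Keep 200,000 cells and one MOI, typically 5:5:3 for KOS, c-Myc and Klf4, recalculating volumes for each lot.
4. Spinoculate everything identically, for example at 1,000 g for 30 minutes at room temperature.
5. On day 3, plate at two densities, such as 10,000 and 50,000 live cells per well of a six-well plate, so that one is usually pickable.
6. Use 5% oxygen throughout reprogramming, and count colonies around day 14 to schedule picking.

Freeze spare erythroblasts so that repeats are quick. For poor donors, try 0.25 mM sodium butyrate for about a week after plating, beside an untreated well. Before finalising the SOP, have all three technicians run the same donor to reveal any remaining handling differences.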